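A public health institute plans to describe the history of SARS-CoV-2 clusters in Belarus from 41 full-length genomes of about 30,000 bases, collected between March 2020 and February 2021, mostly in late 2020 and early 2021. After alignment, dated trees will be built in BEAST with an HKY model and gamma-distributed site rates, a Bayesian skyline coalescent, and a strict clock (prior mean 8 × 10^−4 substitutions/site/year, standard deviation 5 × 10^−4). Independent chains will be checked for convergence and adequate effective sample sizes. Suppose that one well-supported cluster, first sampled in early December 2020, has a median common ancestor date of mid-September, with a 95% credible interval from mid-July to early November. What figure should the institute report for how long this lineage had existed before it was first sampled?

The figure is the gap between the cluster's common ancestor and its first sample, provided that the dating is sound. Could 41 genomes from a single year contain too little change to set a clock? At 8 × 10^−4 substitutions per site per year, a genome of 30,000 bases gains about 24 substitutions a year, or two a month. Genomes from early 2021 should therefore lie roughly 20 substitutions further from the root than those from March 2020, well above the random scatter of about four or five. Having few early samples reduces precision, but the later ones also span several months, and the prior is centred on a realistic rate for this virus. Uncertainty in the rate is already carried into the credible interval, so the dates can be used as they stand.

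From mid-September to early December is about two and a half months. The recent end of the interval, early November, gives about one month, and the older end, mid-July, gives about four and a half months. These times are counted from the common ancestor of the sampled genomes, wherever that ancestor circulated.

The institute should report that the lineage had existed for about two and a half months (roughly 11 weeks) before it was first sampled, with a 95% credible interval of about one to four and a half months.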